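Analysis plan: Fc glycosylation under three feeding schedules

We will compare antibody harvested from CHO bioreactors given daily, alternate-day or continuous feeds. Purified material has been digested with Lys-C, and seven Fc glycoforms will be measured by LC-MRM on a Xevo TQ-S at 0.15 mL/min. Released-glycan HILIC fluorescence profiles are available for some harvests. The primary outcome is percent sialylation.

Source conditions will be fixed before feeds are compared, because in-source fragmentation makes sialylated glycopeptides read as smaller forms. A flat cone-voltage ramp will not count as evidence of intact ions, since damage can arise during spraying and drying.

1. Using the m/z 138 product, we will measure a sialylated parent's area P and, at the same retention time, the area D of the form with one fewer sialic acid. The native smaller form must elute separately. Our readout will be F = D/(D + P).

2. The main experiment will vary desolvation temperature, desolvation gas flow and capillary voltage factorially, with replicated center points at 400 °C, 400 L/h and 3 kV. We will model F and P, then minimize F while retaining adequate signal.

3. Cone voltage and offset will also be screened, as support for their unimportance is limited to one instrument model and backbone. If F is unaffected, sensitivity will decide their values.

4. Each glycoform's area A will be reported as kA/Σ(kA), where k is its HILIC fraction divided by its MRM fraction. Harvests withheld from calibration will be checked for low sialylated values.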